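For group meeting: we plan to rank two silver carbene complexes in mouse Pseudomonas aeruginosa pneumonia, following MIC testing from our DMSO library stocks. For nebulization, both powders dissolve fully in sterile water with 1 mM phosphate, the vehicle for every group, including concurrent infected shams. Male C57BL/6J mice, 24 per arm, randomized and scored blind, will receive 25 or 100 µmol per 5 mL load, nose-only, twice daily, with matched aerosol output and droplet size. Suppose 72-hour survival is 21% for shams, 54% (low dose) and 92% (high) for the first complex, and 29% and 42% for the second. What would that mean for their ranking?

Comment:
Those percentages correspond to 5 survivors out of 24 among shams, 13 and 22 with the first complex, and 7 and 10 with the second. The high-dose gap, 22 against 10, is far beyond plausible sampling noise. The low-dose gap would be inconclusive alone but points the same way. What we have to settle is whether something besides the compounds could produce that ordering.

DMSO can coordinate silver, and stored stocks may change, which could affect our MIC values. The mice, however, receive material dissolved from powder, so that history never reaches their lungs. Phosphate can precipitate free silver ions, but both powders dissolve fully, and 1 mM phosphate could remove only a small share of the silver from a 20 mM load, precisely where the difference is greatest. The nearly salt-free vehicle may irritate airways, and nose-only restraint is stressful, yet every arm experiences both, with aerosol output and droplet size matched.

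The complexes also deliver their ligands, and they might carry different amounts of silver per mole. Even a twofold difference in silver would struggle to account for the first doing at least comparably at a quarter of the dose. A ligand might calm inflammation or cause some toxicity, but either effect belongs to the compound we are ranking. Survival also rises with dose for both, giving no hint that harm is overtaking benefit. Randomization, blind scoring and concurrent shams leave little room for allocation or infection-day effects.

We would rank the first complex above the second for 72-hour survival in this model and take it forward, with high confidence and no extra experiment needed to establish the order. The data would not fix an exact potency ratio or show that the second is inactive, but our choice depends on neither.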